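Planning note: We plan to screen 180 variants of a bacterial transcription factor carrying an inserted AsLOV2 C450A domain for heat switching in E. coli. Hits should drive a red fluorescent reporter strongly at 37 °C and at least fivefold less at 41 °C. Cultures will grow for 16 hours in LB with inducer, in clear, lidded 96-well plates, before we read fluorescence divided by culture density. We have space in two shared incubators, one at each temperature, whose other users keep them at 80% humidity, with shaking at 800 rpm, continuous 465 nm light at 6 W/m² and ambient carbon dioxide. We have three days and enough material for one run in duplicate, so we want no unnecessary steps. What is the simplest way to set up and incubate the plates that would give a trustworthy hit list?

The simplest option is to put the clear plates straight into the incubators, on the grounds that C450A makes the LOV domain blind to blue light. We should check that, because 465 nm falls squarely in its flavin's absorption band.

The mutation removes the cysteine that forms the normal photoadduct, but the flavin remains bound and still absorbs. Cysteine-free LOV domains can be photoreduced to the neutral semiquinone, which protonates the same flavin nitrogen and can trigger a lit-like conformation. They can also generate reactive oxygen that damages the surrounding protein.

Is the light too weak to matter? We would deliver 6 W/m² × 16 h × 3,600 s/h, or about 350 kJ/m², and neither clear lids nor shallow LB will block most of it. Would the effect cancel because both incubators are lit? Not reliably, since we are selecting marginally stable proteins, and light could supply the extra push that turns one off at 41 °C. It could also suppress a good variant at 37 °C. These are risks rather than certainties, but duplicates would reproduce either error, and excluding light takes minutes.

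The other settings look fine. Humidity and lids limit evaporation, 800 rpm provides aeration for growth and red chromophore maturation, and E. coli in LB needs no added carbon dioxide. Dividing by density handles modest growth differences at 41 °C, although it cannot correct for heat affecting the reporter or the parent transcription factor itself.

So we should run the duplicates at both temperatures with the incubator settings unchanged, taking two precautions. We cover each plate's top, sides and bottom with foil, leaving the lid gap unsealed for air exchange. We also give a few spare wells on each plate to the parent factor without the insert, to show how much signal heat alone removes. I am unsure how much the light would have distorted the screen, but fairly confident that hits found this way will reflect real heat switching.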